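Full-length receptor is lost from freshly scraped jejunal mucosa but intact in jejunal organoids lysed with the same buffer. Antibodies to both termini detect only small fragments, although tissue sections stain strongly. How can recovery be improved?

The best route is to stop scraping and inactivate proteases at the moment of lysis. Jejunal mucosa carries pancreatic enzymes that organoids lack, and scraping mixes them with ruptured cells. Fragments from both termini fit digestion during preparation, although strong staining alone doesn't prove that the receptor was intact.

Flush and open the segment, then wash it in ice-cold PBS containing 1 mM AEBSF and 0.1 mg/mL soybean trypsin inhibitor. Snap-freeze it intact, grind it under liquid nitrogen, and disperse the powder in 10 to 20 volumes of buffered 2 to 4% SDS preheated to 95 °C. Heat for five minutes, sonicate and clarify. For a multipass receptor that aggregates on boiling, use SDS with 8 M urea and inhibitors at room temperature.

If you need native protein or epithelial enrichment, rock opened tissue in cold PBS with 5 to 10 mM EDTA for 20 to 30 minutes. Shake off the epithelium and wash it two or three times to remove luminal enzymes before lysis. Keep both inhibitors present throughout, along with your usual cocktail.

Compare these methods with a scrape from adjacent tissue, using organoids as the size reference. To confirm the cause first, incubate organoid lysate with and without mucosal lysate under your usual extraction conditions. Loss of the full-length band only in the mixture demonstrates proteolysis and gives you a convenient assay for testing inhibitors.

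If fragments persist, homogenise frozen powder directly in cold 10% TCA, wash with acetone and dissolve in SDS buffer. Discrete fragments that remain despite well-preserved large proteins on Ponceau would suggest real cleavage in vivo.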